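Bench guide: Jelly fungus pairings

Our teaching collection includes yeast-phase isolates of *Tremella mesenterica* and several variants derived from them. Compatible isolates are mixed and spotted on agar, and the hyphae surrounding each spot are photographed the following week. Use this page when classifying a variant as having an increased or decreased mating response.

1. Leave week-old margins unclassified. In *Cryptococcus*, derepressed mutants can filament by about hour 8 but show poorer margins later, inverting the verdict.
2. Spread dilute pairings at equal cell counts on thinly agar-coated slides, so individual cells are visible.
3. Observe repeatedly, starting before the reference pairing forms hyphae, to capture onset.
4. Count hyphae per cell in sparse central fields, since edges can mislead. Earlier and more means increased, while later and fewer suggests decreased.
5. Compare with parallel spots, because *Cryptococcus* reports conflict and *Tremella* may behave differently.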